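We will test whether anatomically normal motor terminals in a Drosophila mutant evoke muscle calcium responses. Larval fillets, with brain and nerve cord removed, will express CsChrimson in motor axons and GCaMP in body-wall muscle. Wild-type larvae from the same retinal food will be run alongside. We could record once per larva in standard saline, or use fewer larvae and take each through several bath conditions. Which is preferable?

A bad batch of retinal need not worry us, since the wild types would expose it. The design does infer transmission from the recipient's net response, which misleads whenever another input can cancel the one being tested. In the intact fly brain, inhibitory neurons hide connections in this way, and silent targets need a second bath containing picrotoxin and CGP54626.

Such masking needs a source of inhibition. This dissection removes the central circuits, and larval body-wall muscle has no inhibitory motor innervation. There is no such input here for a second bath to relieve.

Take the first option and spend the time on more larvae. Image the same identified muscle with the same light pulses, average trials within each animal, and compare mutants with wild types.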